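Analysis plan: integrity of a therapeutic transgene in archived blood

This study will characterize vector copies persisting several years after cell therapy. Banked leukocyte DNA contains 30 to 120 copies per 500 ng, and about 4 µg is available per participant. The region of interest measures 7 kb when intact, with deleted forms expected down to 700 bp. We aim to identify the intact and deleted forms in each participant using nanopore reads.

**Preparation.** Six 500 ng reactions per participant will undergo six pre-amplification cycles and two cycles of dual unique molecular identifier (UMI) tagging, with purification after both stages. Universal-primer amplification will comprise four LongAmp rounds of ten cycles, with extension for ten minutes at 65°C. Every round will close with 1.0× bead purification into 30 µl, and 10 µl will seed each subsequent fresh reaction.

**Rationale.** This schedule is expected to supply sufficient library DNA while retaining full-length products. Projections that compound assumed efficiencies disregard the restarts and greatly overpredict dominance by deleted forms. Fractionating on that basis would sacrifice limited material.

**Analysis.** Length filters will retain 700 bp products. We will exclude chimeric UMI pairings, target 15 reads per consensus, and merge sequences of similar size exceeding 99.5% identity. Multiple original copies will be inferred only from recurrence across reactions.

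**Verification.** Because validation of the schedule is limited, deduplicated lengths will be compared with a small limiting-dilution set. Fractionation is reserved for demonstrated loss of long products. Recovery should be a little over a tenth, and frequencies will not be presented as unbiased.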